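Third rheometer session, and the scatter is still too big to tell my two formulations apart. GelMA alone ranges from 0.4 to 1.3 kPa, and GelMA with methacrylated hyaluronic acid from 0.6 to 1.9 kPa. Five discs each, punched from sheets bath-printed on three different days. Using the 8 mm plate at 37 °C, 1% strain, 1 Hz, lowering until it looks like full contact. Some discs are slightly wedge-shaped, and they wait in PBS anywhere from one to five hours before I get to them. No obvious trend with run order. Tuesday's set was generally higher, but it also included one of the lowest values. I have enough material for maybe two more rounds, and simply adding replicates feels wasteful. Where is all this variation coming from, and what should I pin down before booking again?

My first suspect is loading. Judging contact by eye leaves wedges partly touching or unevenly squeezed, which can produce scatter this large. Real differences between prints probably come second, and Tuesday's higher values hint at that. Prints made in gelatin slurry tend to be much softer and more variable than cast gels, probably through uneven flow and pores left by bath particles, as well as differences in curing.

Before booking, pin down these things:

- Reject visible wedges, measure each thickness and use sandpaper on both plates. Find contact at a small normal force, around 0.01 to 0.02 N, compress by 10% and wait a fixed three minutes under a humidity cover.
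- Photoinitiator leaks into the bath during printing, so add it to the slurry at the ink's concentration. Fix the delay before curing, lamp distance and bath temperature. Prepare the slurry identically and log extrusion pressure.
- Soak everything overnight at 37 °C and punch afterward, so swelling and gelatin washout have settled.

Use the first round for diagnosis, with three cast and three printed discs of one formulation, each loaded twice. Disagreement between reloadings implicates the measurement, while consistent cast discs and scattered prints implicate printing.

In the second round, make both formulations side by side in three independent batches, alternate their testing order and compare within batches. If the prints still scatter, cast discs will tell you whether the formulations differ, but not how stiff the prints are or whether the difference survives printing. Also plot your existing moduli against the logged gap and normal force, which may expose the loading problem for free.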